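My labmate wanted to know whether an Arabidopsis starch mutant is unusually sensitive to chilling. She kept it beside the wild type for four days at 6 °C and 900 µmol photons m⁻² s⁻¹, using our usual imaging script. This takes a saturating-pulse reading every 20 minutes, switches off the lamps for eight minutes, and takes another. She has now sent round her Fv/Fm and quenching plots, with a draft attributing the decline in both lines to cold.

These data cannot yet separate cold injury from the effects of the script. Although pulses supply few photons, measuring more than once an hour can substantially inhibit cold plants. Long dark breaks can add their own stress, and hers also remove 40% of the light period. Using one script for both lines does not settle the matter, because the mutant may respond differently to either disturbance.

She should repeat the experiment with readings every 60 minutes, each followed by only two minutes of darkness and a pulse for Fm″. Before cooling, she should step up the light, allow a day of acclimation and record a warm day. Predawn readings supply Fv/Fm = (Fm − Fo)/Fm, and slow NPQ is Fm/Fm″ − 1, which includes more than photoinhibition.

The safe interval is poorly established, so she also needs plants of both lines in the same conditions, measured only before dawn. She should compare their Fv/Fm with the hourly group daily, and their ΦPSII once at the finish. If the hourly plants lag, she should space the readings further apart.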